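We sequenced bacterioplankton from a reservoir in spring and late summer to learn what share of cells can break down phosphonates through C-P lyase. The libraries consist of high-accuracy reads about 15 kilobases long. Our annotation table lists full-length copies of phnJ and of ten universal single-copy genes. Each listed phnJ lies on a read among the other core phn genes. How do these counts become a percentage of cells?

Divide the phnJ count by the mean count of the single-copy genes. This follows from how reads sample genomes.

Suppose a library comes from N genomes, of which a fraction f carry one copy of the pathway. A read of length R contains a whole gene of length L if it starts at any of about R − L positions. With k read starts per position per genome, a universal gene yields about kN(R − L) complete copies, and phnJ yields fkN(R − L). Both kinds of gene are much shorter than these reads, so the length terms nearly cancel:

f ≈ phnJ count ÷ mean single-copy count.

Short reads would call for an extra term in the numerator, since a fragment of a few dozen amino acids can match phnJ while belonging to a different protein. That background is the reason to compare several subunits in short-read surveys. Here, every counted copy is complete and sits among its partners, which settles its identity. The term drops out, and the ordinary ratio estimates genetic potential for each season.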